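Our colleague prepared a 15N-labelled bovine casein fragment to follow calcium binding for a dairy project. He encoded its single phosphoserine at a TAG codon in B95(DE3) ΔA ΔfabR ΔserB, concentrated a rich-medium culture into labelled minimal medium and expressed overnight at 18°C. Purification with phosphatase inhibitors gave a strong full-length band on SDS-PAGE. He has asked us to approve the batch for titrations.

That band cannot justify approval. Because this host is missing release factor 1, failed phosphoserine insertion yields full-length chains containing residues such as glutamine. After dense, cold expression, these can make up as much as nine tenths of the product, whatever inhibitors are added.

He should run the batch on Phos-tag next to unphosphorylated fragment and divide the shifted signal by the total of both bands. If the fraction is poor, he should remake it from a dilute, warm culture.

To do so, he dilutes a non-inducing overnight starter 1:100 straight into complete labelled medium, such as Celtone complete. He grows it at 37°C, induces with 1 mM IPTG at OD600 0.6–0.8 and keeps it warm, with no concentration step. Roughly 80–90% phosphorylation is a reasonable hope, though little is known about variation between sites. An unlabelled pilot at 25, 30 and 37°C will show which temperature gives soluble protein with the highest modified fraction. We can approve the labelled replacement once Phos-tag and mass spectrometry confirm it.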